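Dear student,

A biochemist would naturally assume that returning copper and zinc to the enzyme SOD1 changes only its metal content. It can also oxidise cysteines, which possibly explains why the preparation stops aggregating. The metals then look more protective than they are.

Similarly, blood cell lysate used to make a protein can also phosphorylate it, speeding its later conversion to a form that resists destruction. Its degradable fraction then reads low. Each procedure quietly alters what it was meant to supply. Now for your plan.

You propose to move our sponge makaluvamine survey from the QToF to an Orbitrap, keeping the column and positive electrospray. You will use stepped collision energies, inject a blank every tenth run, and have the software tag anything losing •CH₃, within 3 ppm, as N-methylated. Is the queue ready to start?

Your collisions are another reactive treatment, and may build the piece you take as original, much as the lysate supplies phosphate. On a QToF at 40 eV, methyl-free pyrroloiminoquinones can lose •CH₃ and CH₄, apparently through core rearrangement. I suspect your Orbitrap will overcall methylation too, though that needs testing.

Please hold the queue, because methyl loss alone doesn't establish N-methylation, however accurately measured. Run methyl-free makaluvamine I and N-methyl makaluvamine A at your settings. Methyl loss from I would confirm my suspicion. Base putative tags on reference spectra, or on a 14.0157 Da increase in both precursor and core fragments, and start once that rule separates the standards.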